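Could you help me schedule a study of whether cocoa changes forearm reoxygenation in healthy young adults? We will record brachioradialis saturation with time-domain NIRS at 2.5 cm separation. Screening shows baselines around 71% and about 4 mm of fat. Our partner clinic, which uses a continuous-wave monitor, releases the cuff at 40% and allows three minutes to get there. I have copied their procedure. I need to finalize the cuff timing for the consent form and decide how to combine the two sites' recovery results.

Change the release rule first, because your instrument will probably be nowhere near 40% at three minutes. Reported saturation depends on the tissue sampled and the algorithm, and a clinical continuous-wave monitor can fall two to three times as fast as a time-domain system. Neither deeper sensing nor an oxygen-consumption calculation justifies expecting the clinic's rate.

1. Plan from values that match your setup. Expect a first-minute fall of about 4 percentage points per minute, commonly 3 to 5.

2. Calculate time to target as (baseline − target) / rate. For you, (71 − 40) / 4 is nearly eight minutes, and slower participants could need ten or more. Put a fixed duration in the consent form at both sites.

3. Estimate the minimum as baseline − rate × duration. Three minutes gives about 59% if the slope persists. Recovery should run at roughly 1 point per second, so keep recording through that rise and the overshoot that follows.

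4. Standardize the muscle and record fat thickness, since even neighboring muscles differ. Confirm every occlusion by loss of the finger pulse. A gentle slope alone does not indicate a leak.

5. Run a pilot. Fit desaturation over the first minute and reoxygenation from release to the baseline crossing. Use your own recovery values for planning, as the clinic's may be much steeper.

6. Before pooling, measure some volunteers with both devices and plot the difference against the mean throughout the test. Similar baselines or a small average bias can hide disagreement that no constant offset fixes. Check for clipping at the monitor's limits, which distorts minima and overshoot areas. If the devices disagree, estimate the cocoa effect separately for each.

These planning values rest on limited evidence from one time-domain design, so let your pilot overrule them. They do not tell you which site's device is more accurate.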